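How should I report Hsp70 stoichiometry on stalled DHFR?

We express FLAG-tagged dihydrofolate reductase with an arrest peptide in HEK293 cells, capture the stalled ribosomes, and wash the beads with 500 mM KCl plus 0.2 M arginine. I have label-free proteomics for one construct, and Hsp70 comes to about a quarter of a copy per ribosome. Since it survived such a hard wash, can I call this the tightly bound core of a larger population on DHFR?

Not yet, because it may not be on DHFR at all. Your buffer can remove most of the 40S while leaving peptidyl-tRNA on the 60S. Segments that used to touch the 40S may become flexible and attract Hsp70. Your figure could therefore overstate chain binding in the sample, even by its whole value. I would proceed as follows.

1. Use your existing data to identify the particle. Calculate occupancy as a protein's iBAQ divided by the mean iBAQ of the 60S proteins. DHFR should be close to one. Look at the 40S proteins separately. If they are depleted and you recover eIF6, which binds free 60S, the interface is exposed.

2. Make several DHFR lengths covering unfolded and folded states, and purify them identically. Chain binding should generally shift as sites emerge and are buried. Plot eIF6 beside Hsp70. A flat profile suggests something common to all constructs, such as the ribosome or FLAG tag.

3. Map the contacts, which is the most informative part. Exchange into HEPES with 100 mM KCl, magnesium and no arginine, then crosslink with 1 mM DSBU for one hour at 25 °C. Search the spectra against DHFR, all ribosomal proteins and all co-purifying factors. A search restricted to your expected pair cannot reveal another partner.

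4. Read both ends of each link. Is the ribosomal residue near the tunnel exit, or on an interface protein such as eL24? Links from Hsp70's substrate-binding domain and lid suggest that the partner is held as a substrate.

5. Verify that DHFR crosslinks elsewhere, for instance to uL29. Otherwise, missing Hsp70 links tell you little.

Report real binding if occupancy depends on length and you find direct DHFR links. If it is constant with only ribosomal links, report probable ribosome-associated background and leave cotranslational engagement open.

This explanation is an inference from limited evidence and may not hold for intact 80S. Absent links do not prove absent binding, so use gentler purification or an in-cell measurement to learn what happens before lysis.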